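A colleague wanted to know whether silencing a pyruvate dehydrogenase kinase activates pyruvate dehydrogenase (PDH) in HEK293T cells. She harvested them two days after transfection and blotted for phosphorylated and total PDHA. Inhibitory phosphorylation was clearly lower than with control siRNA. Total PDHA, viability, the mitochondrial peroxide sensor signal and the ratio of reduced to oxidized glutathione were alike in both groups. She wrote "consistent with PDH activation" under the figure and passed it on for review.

Her caption is reasonable. A blot like this becomes misleading when a treatment raises oxidants, as peroxide or catalase inhibition does. Three cysteines on DLAT, the E2 subunit, can then become reversibly oxidized, lowering PDH activity even as PDHA loses its inhibitory phosphate. Laboratories have had mixed results on that effect, so anyone using an oxidant should check it with an activity assay in their own cells.

Here, however, the peroxide sensor and glutathione ratio match the controls. With redox state unchanged, phosphorylation keeps its usual meaning, and the loss of a kinase readily explains the weaker band.

She should finish the analysis in the ordinary way. Using unsaturated exposures, she should divide phosphorylated PDHA by total PDHA for each sample, express that ratio relative to the matched control, and summarize it across independent transfections. The figure should also show that the kinase was depleted. She would need an enzyme assay to say how much activity rose, but her present claim calls for no additional oxidation experiments.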